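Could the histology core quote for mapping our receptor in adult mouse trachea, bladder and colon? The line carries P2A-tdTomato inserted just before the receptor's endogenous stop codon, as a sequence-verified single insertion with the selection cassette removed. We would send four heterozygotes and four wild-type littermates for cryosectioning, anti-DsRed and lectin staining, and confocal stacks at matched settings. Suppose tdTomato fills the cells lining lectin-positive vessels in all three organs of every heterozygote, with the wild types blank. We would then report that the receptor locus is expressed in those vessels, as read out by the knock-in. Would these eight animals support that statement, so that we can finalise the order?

With P2A-tdTomato placed just before the endogenous stop codon, the reporter is translated from the receptor's own transcript and released as a separate protein. It should therefore fill the cells that express the locus, which is the pattern you describe. A verified single insertion rules out a stray copy reporting some other promoter, and removing the cassette eliminates its potential influence on local transcription. Because this is a direct reporter, it also cannot preserve a permanent mark of embryonic expression as a Cre lineage label would.

The main imaging risks are autofluorescence from elastin or blood, nonspecific antibody binding, and lectin signal bleeding into the tdTomato channel. All three would also appear in wild-type littermates stained and imaged identically, so blank wild types dispose of them. Lectins can bind epithelium and mucus in these organs, but confocal stacks let you distinguish a vessel and its lining from a gland or crypt by shape and position.

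The reporter may outlast the receptor, and it does not show whether receptor protein reaches the membrane or signals. Those limits would matter for a claim about abundance, localisation or function, but your statement concerns locus expression and names the knock-in as its readout. Nor are you estimating a small quantitative difference that would require a larger group. Heterozygosity could weaken detection, but that is no objection to a clear positive result in every animal.

Four consistently positive heterozygotes against four blank littermates would support the statement as worded. Finalise the order for those eight animals.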